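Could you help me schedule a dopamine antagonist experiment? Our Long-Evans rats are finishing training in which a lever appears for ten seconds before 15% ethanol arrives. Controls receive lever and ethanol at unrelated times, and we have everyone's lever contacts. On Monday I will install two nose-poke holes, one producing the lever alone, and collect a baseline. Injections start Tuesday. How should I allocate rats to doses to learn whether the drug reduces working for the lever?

Postpone the injections until you know there is a preference to reduce. With ethanol cues, Monday's test could miss conditioned reinforcement, which may surface only in some later sessions and only in sign-trackers, the rats that engage the lever.

Identify those animals from your contact records and balance them across doses. In a separate drug-free pilot, run about four daily tests without ethanol. For each day, calculate active minus inactive pokes in paired rats, then subtract that difference in unpaired controls. Analyze group, hole and session together, with planned, corrected comparisons that include sign-trackers against the remaining paired rats.

Use the pilot to choose your dosing days, and run a vehicle group alongside the drug groups. Preference can emerge and fade untreated, so a Monday-to-Tuesday change cannot isolate a drug effect.

Brief habituation will not guarantee a usable Monday baseline, and the idea that exploring new holes hides the preference is unproven. The pilot matters because findings vary: the delay comes from one laboratory's ethanol work, while others commonly detect food-cue effects in one session with no habituation described.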